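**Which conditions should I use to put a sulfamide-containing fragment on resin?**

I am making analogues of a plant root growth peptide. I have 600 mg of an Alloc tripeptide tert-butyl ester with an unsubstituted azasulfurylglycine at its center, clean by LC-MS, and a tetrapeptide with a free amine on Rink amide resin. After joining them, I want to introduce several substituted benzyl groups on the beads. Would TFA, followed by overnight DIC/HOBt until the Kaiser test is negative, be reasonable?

**Best answer**

Add one step before the TFA: put Fmoc on the hydrazide nitrogen attached to sulfur. If it still bears hydrogen during activation, the fragment can split and leave only its N-terminal residue on your beads. That can be most of your product, and the Kaiser test will still turn negative because the amine has been consumed. Base-free DIC is no refuge, since it can cyclize such fragments to a sulfahydantoin.

Use room temperature except where indicated.

1. Stir your ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane at 0 °C for 1 hour, then at room temperature for 18 hours. Budget for losing about a third by the end of chromatography.
2. Release the acid with 1:1 TFA/dichloromethane for 1.5 hours.
3. Shake the resin with acid, DIC and HOBt (1.25 equivalents each) in DMF for 18 hours. Cap with acetic anhydride while Fmoc is still on.
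4. Expose the nitrogen with two 30-minute treatments of 20% piperidine in DMF. Your Alloc survives this and the next step.
5. Add 40% aqueous tetraethylammonium hydroxide and your benzyl bromide (3 equivalents each) in DMF for 18 hours. Expect half to three quarters monoalkylation and up to roughly a tenth dialkylation.
6. Remove Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF, twice for 2 hours. Wash with 0.5% sodium diethyldithiocarbamate so that elongation proceeds properly.

Run LC-MS on test cleavages after steps 3 and 5. A deletion peak keeps Alloc but is lighter than the unsubstituted target by 94 Da plus your fragment's C-terminal residue mass. Any sulfahydantoin should be in the filtrate, 18 Da below the unsubstituted acid. Weigh unalkylated against dialkylated material before alkylating again.

Deprotonation is only the suspected cause, and experience is limited to one peptide family, so your proportions may differ.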